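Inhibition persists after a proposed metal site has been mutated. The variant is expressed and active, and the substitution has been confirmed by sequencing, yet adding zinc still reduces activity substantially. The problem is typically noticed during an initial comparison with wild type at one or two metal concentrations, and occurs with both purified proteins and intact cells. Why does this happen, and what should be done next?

Most often, the mutation has weakened the site, but the zinc concentration tested is still high enough to inhibit. For a simple site, shifting the IC50 from 1 to 10 µM only reduces inhibition at 100 µM from 99% to 91%.

Run full curves beside wild type, from about 10 nM to 1 mM in half-log steps as solubility permits. Subtract background, match pH and substrate, and avoid phosphate, DTT and albumin, which lower free zinc. The pattern guides the next step:

- A shift to the right suggests that the remaining ligands still bind zinc. Make double or triple mutants, using alanine because Asp, Glu, His and Cys can all coordinate.
- Loss of only the high-affinity phase suggests a second site. Examine other accessible histidine and cysteine clusters.
- An unchanged curve suggests that the residue contributes little. If alanine has no effect, doubt the contact even if Lys or Cys gives a modest shift, since both can act indirectly. The evidence is mixed, so check against a structure if possible. Test the other proposed ligands before abandoning the site.
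- Inhibition only at high concentrations may reflect aggregation, toxicity or assay interference. Check reversal with EDTA or washout, cell viability and any coupling enzymes. Use washout if your protein needs a metal itself.

If combined mutations leave the curve unchanged, search for another site by broader mutagenesis or a zinc-bound structure. Check each variant's raw activity first, since nearly inactive mutants give misleading curves.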